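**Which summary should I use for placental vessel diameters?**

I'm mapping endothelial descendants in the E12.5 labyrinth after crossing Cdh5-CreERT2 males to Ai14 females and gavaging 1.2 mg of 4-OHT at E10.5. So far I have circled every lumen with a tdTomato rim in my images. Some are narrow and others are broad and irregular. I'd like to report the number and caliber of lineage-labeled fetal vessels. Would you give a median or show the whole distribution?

**Accepted answer**

Either summary would count maternal blood spaces as fetal vessels, inflating the number and distorting the diameters. With your induction, the expected order across the barrier is:

- Sinusoidal trophoblast giant cells, facing maternal blood, show tdTomato.
- SynT-I, the MCT1-positive syncytial layer, shows it too.
- SynT-II, the MCT4-positive layer, does not.
- Fetal endothelium is mostly red, as are about 70% of the hematopoietic progenitors it encloses.

Using Cre males keeps Cre out of the dam's tissues, but trophoblast inherits the father's alleles.

Costain tdTomato with MCT1 and MCT4 and take confocal images. Don't drop MCT1, or you could wrongly clear the trophoblast. Red signal on the maternal side of the MCT4 band should match SynT-I or cells with very large nuclei.

Now redo your outlines on adjacent sections using Endomucin or CD34, and plot that distribution. For the lineage result, divide red, marker-positive endothelial cells by all marker-positive endothelial cells.

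I can't predict how many outlines you'll lose. The evidence is modest and only qualitative for trophoblast, so your costain must settle that.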